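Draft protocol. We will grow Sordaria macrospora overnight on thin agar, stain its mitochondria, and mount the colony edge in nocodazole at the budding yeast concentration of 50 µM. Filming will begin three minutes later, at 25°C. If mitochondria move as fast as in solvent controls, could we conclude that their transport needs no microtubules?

Comments. The concentration was chosen for a different organism. Targets vary in sensitivity, and whatever escapes an inhibitor tends to be credited to something else. In proteasome assays, a dose of PR-957 set on a sensitive enzyme subtype leaves another partly active, so the targeted subunit's contribution reads low. Likewise, surviving microtubules could carry your mitochondria and be mistaken for another transport system, so the result would be inconclusive.

In the related Podospora anserina, bundles can persist at 175 µM, and prompt removal can require about 350 µM. Nobody knows why, and reports disagree, so for Sordaria this is a suspicion to test.

1. Dissolve nocodazole at 33 mM in DMSO, so that 350 µM brings only 1.1% solvent.
2. Mount fluorescent-tubulin hyphae in about 44, 88, 175 and 350 µM, freshly diluted and free of crystals.
3. Choose the lowest dose that clears bundles in three minutes.
4. Film tubulin and mitochondria together, with matched DMSO and washout controls.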